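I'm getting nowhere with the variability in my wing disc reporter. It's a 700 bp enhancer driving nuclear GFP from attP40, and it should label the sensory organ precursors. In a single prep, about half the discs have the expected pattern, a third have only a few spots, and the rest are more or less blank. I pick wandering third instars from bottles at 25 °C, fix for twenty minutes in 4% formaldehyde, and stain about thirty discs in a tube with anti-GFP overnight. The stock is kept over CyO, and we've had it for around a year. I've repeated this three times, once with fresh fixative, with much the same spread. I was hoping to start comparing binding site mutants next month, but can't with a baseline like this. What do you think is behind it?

My best bet is larval age. Wandering lasts many hours, and sensory organ precursors appear in sequence over that period, with GFP lagging behind, so younger discs can have few spots. Use four-hour egg collections in uncrowded vials, and pick clear-gut larvae from food with 0.05% bromophenol blue. White prepupae are an even sharper stage.

Next is genotype. CyO isn't visible in larvae, so you may be mixing one and two copies, and attP40 homozygotes can differ by more than dosage because of transvection. Cross non-Curly males to w1118 females so that every larva has one copy. If there are none, rebalance over a fluorescent CyO and select against it. CyO homozygotes rarely reach wandering, so truly blank mature discs would make me suspect a contaminated stock.

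Uneven staining is less likely, but thirty discs can clump. Try ten per tube, rocking in 0.3% Triton.

One co-stain for Senseless or Hindsight should separate these. If poor discs have few marked precursors but those present are green, it's probably age. A full marker pattern with little GFP points to genotype, so PCR-check single males and rederive the stock. If both stains fail in large discs, suspect antibody access. Should well-staged discs still lack precursors while w1118 controls stain normally, the cells themselves may be lost or altered, so try an independent transformant.

For the mutants, use the same cross and staging, and score GFP intensity within marker-positive precursors. That should keep next month realistic.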